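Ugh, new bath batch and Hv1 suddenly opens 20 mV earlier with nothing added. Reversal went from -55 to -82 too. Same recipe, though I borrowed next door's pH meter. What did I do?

Your bath is probably about 0.45 pH units too alkaline, and I'd suspect the borrowed meter. At 58 mV per unit, that accounts for the 27 mV reversal shift, and Hv1 gating moves about 40 mV per unit, which gives nearly your 20 mV.

Measure the new bath, and any old bath left, on another meter calibrated with fresh standards at recording temperature. If it reads high, remake it, or titrate back with your recipe's acid and check the osmolality. Reversal should return to about -55 mV.

If the bath reads correctly, check that you used the right buffer, then whether your pipette solution is too acidic, which would give the same shifts. Recheck anything else you adjusted on that meter, and keep these recordings out of your pooled data.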